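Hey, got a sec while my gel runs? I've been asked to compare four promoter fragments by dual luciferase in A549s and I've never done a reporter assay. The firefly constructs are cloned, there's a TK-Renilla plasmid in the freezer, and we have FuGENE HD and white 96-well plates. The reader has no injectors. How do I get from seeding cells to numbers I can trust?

Sure. Cotransfect each construct with TK-Renilla and read with a glow assay such as Dual-Glo, whose signal lasts long enough to do without injectors. The standard flash kit fades too quickly for pipetting a whole plate by hand.

Seed about 10,000 cells per well in 100 µL, aiming for 70 to 80% confluence the next day. Fill the outer wells with PBS to limit evaporation, and seed a few wells in a clear plate so you can see the cells. Plan triplicates of your four constructs, the promoterless backbone, a strong promoter as a positive control, and untransfected cells for background. Keep the positive control away from the rest, as light can bleed between wells.

For each well, use 95 ng firefly plasmid, 5 ng Renilla and 0.3 µL FuGENE HD in Opti-MEM to 5 µL. Start from one Renilla master mix, add the FuGENE last, directly into the liquid, and wait 10 to 15 minutes before adding to cells. Use transfection-grade DNA, all prepared the same way. If construct sizes differ much, use equal molar amounts and top up with promoter-free carrier DNA.

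At 24 to 48 hours, bring the plate and reagents to room temperature. Remove medium to leave 75 µL, add 75 µL Dual-Glo reagent, shake gently for at least 10 minutes and read with no filter at 0.5 to 1 second per well. Add 75 µL freshly prepared Stop & Glo, wait the same time and read Renilla.

Subtract background, divide firefly by Renilla for each well, and express the averages relative to the promoterless vector. Run three independent transfections on different days, ideally including a second DNA prep, and do statistics on log ratios with each day as one replicate.

Always look at the raw Renilla counts too. They should be at least tenfold above background, so try 10 to 20 ng if they're weak. If one construct consistently lowers them, its ratio may be inflated, so repeat with less firefly plasmid.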